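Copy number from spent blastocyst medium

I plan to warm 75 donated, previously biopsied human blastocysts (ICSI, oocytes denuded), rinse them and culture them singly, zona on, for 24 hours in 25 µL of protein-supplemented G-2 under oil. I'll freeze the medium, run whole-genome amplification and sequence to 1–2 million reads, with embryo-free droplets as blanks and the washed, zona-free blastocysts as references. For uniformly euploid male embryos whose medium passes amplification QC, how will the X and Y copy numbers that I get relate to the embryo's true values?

If I imagine these results coming out wrong despite clean blanks and good references, I arrive at maternal DNA carried in with the embryo. The blanks never held an embryo, and the references have lost their zonae, so neither would contain it. With a maternal fraction f, a male would read roughly 1 + f copies of X and 1 − f of Y, while the autosomes looked normal. I would need about 20–30% to produce a convincing false mosaic, and much more to lose the Y.

Could the zona supply that much? It is a glycoprotein coat, and the granulosa projections left in it are cytoplasmic. They might contribute mitochondrial DNA, but they have no nuclei to contribute X chromosomes. Leftover corona cells and polar bodies are more credible sources, since one diploid cell holds about 6 pg of DNA and the droplet may contain only tens of picograms, as a rough estimate.

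However, these embryos have been denuded, cultured for days, biopsied, vitrified, warmed and rinsed. Much of the maternal DNA released early will have been discarded along the way. Meanwhile, a blastocyst of a hundred or more cells, with an opened zona and some cell loss after warming, has a full day to shed DNA into fresh medium. I expect that to dominate in most droplets that amplify well. DNA from the protein supplement should show in the blanks, and uneven amplification should mainly add scatter.

So I expect most passing samples to read close to the true values of one X and one Y, with correct sex calls and more noise than the references. A minority may show raised X with reciprocally lowered Y, especially where DNA yield is low or corona cells remain. I would check for that pairing before calling mosaicism, but otherwise run the plan as written.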